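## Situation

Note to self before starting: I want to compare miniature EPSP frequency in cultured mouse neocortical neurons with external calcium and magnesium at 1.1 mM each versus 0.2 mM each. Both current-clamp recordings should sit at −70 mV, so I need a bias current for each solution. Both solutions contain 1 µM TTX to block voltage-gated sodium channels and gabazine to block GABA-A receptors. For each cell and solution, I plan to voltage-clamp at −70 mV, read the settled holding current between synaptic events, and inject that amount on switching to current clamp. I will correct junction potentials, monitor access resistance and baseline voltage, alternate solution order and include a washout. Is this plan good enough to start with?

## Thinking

The first question is whether the holding current will transfer between modes. At steady state, the current that holds the soma at −70 mV in voltage clamp should also hold it there in current clamp, provided that voltage is stable. Low divalents shift sodium channel activation towards rest, but TTX removes that source of instability. They can also increase leak, but measuring the bias for each cell in each solution absorbs this. Series resistance matters little, since 100 pA across 15 megohms gives only 1.5 mV. Summating events could raise the average voltage, which baseline monitoring would reveal.

The next question is what could change the event count if the true frequency stayed constant. Rundown could, but alternating the order and washing out would expose it. Lower magnesium partly relieves NMDA receptor block, even at −70 mV, which may lengthen events and reveal synapses with few AMPA receptors. Those would still be real miniature EPSPs, so they belong in the stated comparison. An NMDA antagonist would serve the narrower question of presynaptic release, which is not the one being asked.

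Detection is harder to dismiss. A bias current matches voltage without matching input resistance or noise. If low divalents open a leak or loosen the seal, the same synaptic current gives a smaller EPSP on a possibly noisier baseline, and small events drop below threshold. Larger NMDA components could instead lift events above it. Either effect could follow the solution and reverse on washout, exactly as a true frequency change would. This is only a risk, but the planned traces contain the amplitudes, shapes and noise needed to judge it.

The plan is very likely good enough, and recording should start as written. During analysis, simulated events spanning each condition's sizes and shapes should be added to that condition's baseline and passed through the detector. A frequency difference can be accepted with reasonable confidence if it clearly exceeds what the shift in size and recovery could explain.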